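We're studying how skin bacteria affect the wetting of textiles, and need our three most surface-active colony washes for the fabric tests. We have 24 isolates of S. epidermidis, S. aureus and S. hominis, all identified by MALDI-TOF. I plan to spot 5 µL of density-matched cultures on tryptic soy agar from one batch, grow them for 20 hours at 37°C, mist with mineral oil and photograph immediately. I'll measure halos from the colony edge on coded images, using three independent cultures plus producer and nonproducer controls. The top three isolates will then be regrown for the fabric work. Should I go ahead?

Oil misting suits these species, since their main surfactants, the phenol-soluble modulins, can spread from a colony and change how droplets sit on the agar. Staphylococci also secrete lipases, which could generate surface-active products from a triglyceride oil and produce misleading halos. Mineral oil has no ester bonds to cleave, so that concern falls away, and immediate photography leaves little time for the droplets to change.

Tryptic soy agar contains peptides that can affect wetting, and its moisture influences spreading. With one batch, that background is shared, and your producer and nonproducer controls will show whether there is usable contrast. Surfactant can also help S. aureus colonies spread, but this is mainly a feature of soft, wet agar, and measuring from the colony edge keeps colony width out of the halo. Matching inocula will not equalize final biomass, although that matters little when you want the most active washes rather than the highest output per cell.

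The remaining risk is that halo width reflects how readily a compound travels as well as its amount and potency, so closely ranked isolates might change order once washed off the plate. Is there any reason the changes would stop at close neighbours? There would be if every isolate made the same molecules, but three species probably make different peptide mixtures. A halo reflects material that has moved away, while a wash collects what stays with the colony. An isolate with a potent but poorly mobile surfactant could therefore rank low and still give your best wash. I cannot say how often that happens, but replication would only repeat the bias, and fabric tests on three winners could never reveal a better isolate already discarded.

I would measure the washes from all 24 isolates before choosing. Grow an unmisted duplicate plate from each of your three cultures, scrape each colony into 500 µL of sterile water and vortex. Place 20 µL on Parafilm, photograph after one minute and measure drop diameter, with water and your producer and nonproducer washes alongside. Keep the halos as a separate record, and regrow the three isolates whose washes spread most.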